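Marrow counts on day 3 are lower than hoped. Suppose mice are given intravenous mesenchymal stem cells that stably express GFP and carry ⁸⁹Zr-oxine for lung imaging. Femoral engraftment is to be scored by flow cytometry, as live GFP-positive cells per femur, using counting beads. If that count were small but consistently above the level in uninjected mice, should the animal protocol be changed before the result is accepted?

Leave the animal protocol as it is. Trouble with this label arises when radioactivity is used to measure cells in bone or blood, because escaped ⁸⁹Zr adds signal to both. Those measurements need deferoxamine during imaging and an unchelated group alongside. In this case engraftment is scored by flow cytometry, and free zirconium cannot create a live GFP-positive cell. A chelator has nothing to correct in that count, and the lung imaging is adequate without one.

Apply the ordinary checks for rare events. Recover marrow in the same way from every femur, exclude doublets and dead cells, and set the GFP gate using uninjected marrow and a sample of the donor cells. Acquire enough events for a stable count. Calculate donor cells in the tube as donor events ÷ bead events × beads added, then divide by the fraction of the femur's suspension placed in that tube.

If a check fails, correct the gating or repeat the acquisition. If all pass, accept the count and report low femoral engraftment.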